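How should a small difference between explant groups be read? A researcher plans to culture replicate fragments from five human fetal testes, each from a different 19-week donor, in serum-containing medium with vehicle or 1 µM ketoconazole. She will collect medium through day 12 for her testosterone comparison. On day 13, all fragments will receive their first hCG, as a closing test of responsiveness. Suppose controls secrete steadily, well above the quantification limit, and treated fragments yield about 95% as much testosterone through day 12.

Start with what enters the assay. Each collection contains an amount of testosterone equal to its concentration multiplied by its volume. Adding these amounts through day 12 gives a fragment's total output, which depends only on conditions up to that day.

For one donor, call the mean vehicle output V. If ketoconazole removes a fraction s of that output, then the mean treated output, apart from sampling noise, is K = V × (1 − s). Rearranging gives s = 1 − K/V. The donor's overall productivity cancels, which is why the comparison is made within donors.

This fraction describes the drug's effect in the medium used during collection. When that medium contains hCG in all groups, human fetal testis explants can show no clear suppression. That observation rests on little evidence and varies between labs, so such cultures call for a check with and without hCG. Here, however, hCG first arrives on day 13. It cannot change medium already collected, and so it enters neither K nor V. The usual calculation and reading apply.

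First, total the output for each fragment. Second, average the fragments within each donor and treatment. Third, calculate s for each donor. Fourth, take the mean of the five values and its 95% confidence interval, which is the mean plus or minus 2.78 times their standard deviation divided by √5. Keep the closing stimulation samples out of all four steps.

With K/V near 0.95, suppression is about 5%. That is well short of the roughly one-third fall expected in second-trimester tissue without hCG, and the interval will show how precisely it is estimated. Fading controls and the assay's limit do not explain it.

She should conclude that these cultures have not demonstrated androgen deficiency, and try titrating ketoconazole with toxicity checks before studying downstream effects.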